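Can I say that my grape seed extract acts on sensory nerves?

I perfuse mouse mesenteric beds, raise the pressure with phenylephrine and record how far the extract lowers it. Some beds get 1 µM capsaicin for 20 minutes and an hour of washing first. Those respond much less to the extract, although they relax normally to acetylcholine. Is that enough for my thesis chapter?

Best answer: Most of us would point to the acetylcholine trace and declare the endelium healthy. However, capsaicin releases calcitonin gene-related peptide (CGRP), which can almost stop stimulated endothelial nitric oxide (NO) production within an hour. Prostanoids take over and hyperpolarization continues, so acetylcholine still works. An extract that simply needs NO could give your result.

This evidence comes from one laboratory's male rat mesenteries, so check your mice. In companion beds, perfuse 10 µM indomethacin for 15 minutes and keep it present. Contract with 70 mM KCl, replacing equimolar sodium, and give 100 nM acetylcholine for one minute. Do this before capsaicin and at your extract's usual dosing time, alongside vehicle controls. If relaxation falls while the NO donor SNAP (300 nM, two minutes) still works, the endothelium is impaired.

Then retest the extract after vehicle or capsaicin, at matched phenylephrine tone, with indomethacin plus 100 µM nitro-L-arginine (at least 45 minutes). A surviving difference supports nerve involvement. Until then, write "capsaicin-sensitive" and give both explanations.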